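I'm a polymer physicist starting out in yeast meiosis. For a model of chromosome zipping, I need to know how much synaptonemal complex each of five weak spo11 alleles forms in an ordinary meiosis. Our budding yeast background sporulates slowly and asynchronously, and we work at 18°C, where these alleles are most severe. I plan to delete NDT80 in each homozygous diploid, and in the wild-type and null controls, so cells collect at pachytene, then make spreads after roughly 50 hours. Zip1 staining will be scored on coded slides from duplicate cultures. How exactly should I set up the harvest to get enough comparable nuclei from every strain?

What would the arrest buy you? Without NDT80, cells stay in late prophase, so an asynchronous culture piles up at one stage. Coded slides and duplicate cultures handle scoring bias and culture variation. The null shows what Zip1 does without breaks, including forming aggregates that should not count as synapsis.

But does the arrest simply preserve what each cell had made? In wild type, that is roughly true. Synapsis finishes anyway, and engaged homologs shut down most further breakage. Is it true for a weak spo11 allele? I doubt it. These cells make too few breaks, and chromosomes that have not synapsed remain open to more. Normally Ndt80 ends that opportunity by driving exit from prophase. Delete it, and a feeble Spo11 gets many extra hours to make breaks and start synapsis.

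What would you see at 50 hours? I would expect more synaptonemal complex than these alleles form in an ordinary meiosis, with the differences between them compressed. Would the controls expose that? No. Wild type is already at the ceiling, and the null has no activity to accumulate. Both could look perfect while all five alleles were shifted. Does 18°C protect you? It makes the alleles more severe, but it does not stop the extra time from helping them.

Could an earlier harvest fix it? Not cleanly. In an asynchronous culture, early cells would already be overstaying while late ones were just starting.

I am fairly confident the deletion would bias the quantity your model needs, so I would keep NDT80 intact. Spread samples every four hours or so from the first Zip1 staining through the divisions, locating that window with a pilot at 18°C. Costain tubulin to exclude nuclei with spindles, without selecting on how complete synapsis looks. Gain numbers by scoring more spreads, aiming for about 100 prophase nuclei per culture at each time. Then compare distributions of Zip1 length across the time course.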